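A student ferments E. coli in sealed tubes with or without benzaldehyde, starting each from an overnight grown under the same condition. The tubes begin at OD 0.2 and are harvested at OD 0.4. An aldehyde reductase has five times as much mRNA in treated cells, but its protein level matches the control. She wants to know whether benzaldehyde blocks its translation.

Question 1. How could this happen with normal translation?

After one doubling, half the biomass is inherited, although the mRNA is new. Acetaldehyde may have induced the reductase in the control overnight, while the treated overnight cleared its benzaldehyde and expressed less. Matching conditions permits this reversal, and it requires no general stress signature.

Question 2. Could that erase a fivefold difference?

Yes. A stable protein's expected ratio is [fT + (1 − f)r]/[fC + (1 − f)]. Here the inherited fraction f is 0.5 and the mRNA ratio r is 5. Suppose the treated and control inocula hold T = 2 and C = 6 times the steadily growing control level. The ratio is then 1.

Question 3. What would settle it?

Carryover is only a candidate, and she should report it that way until she measures the reductase in both overnights. She should also resample after log2[(C − 1)/0.1] doublings, about six here, preferably using exponential precultures. A ratio approaching five supports carryover, while a lasting mismatch favors post-transcriptional regulation.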